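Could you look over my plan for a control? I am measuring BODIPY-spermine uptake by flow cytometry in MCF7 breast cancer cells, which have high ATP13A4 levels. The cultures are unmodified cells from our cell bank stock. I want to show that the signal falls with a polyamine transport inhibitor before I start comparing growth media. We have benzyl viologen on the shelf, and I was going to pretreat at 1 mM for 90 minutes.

Your plan is suitable. Benzyl viologen becomes a doubtful control when uptake is driven by experimentally overexpressed ATP13A4, as it can leave that signal unchanged in non-tumorigenic breast epithelial cells. Your cells are unmodified, so you are measuring native uptake in a breast cancer line where the drug works.

Go ahead with 1 mM for 90 minutes, alongside matched vehicle wells. Use heat-inactivated serum to keep polyamine oxidation low. Then incubate with 1 µM BODIPY-spermine for two hours, wash, and collect mean fluorescence from live single cells. Include cells without probe for background, and check that treatment has not reduced viability.

Once you have subtracted background, calculate the inhibited fraction as 1 − treated/vehicle. Confirm the decrease in independent cultures, and keep a treated and vehicle pair for each medium you go on to compare. You need not expect the signal to disappear completely. Describe the result as benzyl viologen-sensitive polyamine uptake, since the drug alone cannot tell you which transporter is responsible.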